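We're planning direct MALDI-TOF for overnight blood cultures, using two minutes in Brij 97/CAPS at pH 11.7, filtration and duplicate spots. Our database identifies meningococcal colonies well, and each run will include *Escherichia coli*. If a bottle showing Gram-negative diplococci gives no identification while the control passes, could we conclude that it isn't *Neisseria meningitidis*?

A gap in the library would be the usual concern, but your colony results dispose of that.

However, your sample is chemically treated and then separated, which can wreck a delicate target while a robust control survives. A cross-linked protein complex, intact in solution, can fall apart on a gel, possibly because the treatment weakened it. Your blank could equally be made by the preparation, and you might dismiss a real meningococcal infection.

So no. This method often misses *N. meningitidis*, and can miss even thick-walled *Cutibacterium acnes*, reportedly because the buffer lyses them and filtering removes the remains. Report the Gram stain immediately, with meningococcus not excluded, and identify colonies from untreated broth. Other labs' experience is mixed, so verify each target species in seeded blood bottles, with suitable containment. Sharing a wall type with *E. coli* doesn't establish tolerance.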